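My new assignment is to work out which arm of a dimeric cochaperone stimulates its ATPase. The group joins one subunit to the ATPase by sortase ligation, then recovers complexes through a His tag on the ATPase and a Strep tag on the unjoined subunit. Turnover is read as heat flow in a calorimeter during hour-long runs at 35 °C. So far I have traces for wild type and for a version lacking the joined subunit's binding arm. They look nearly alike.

Heat flow reports on everything in the cell, and the tags only tell me what was together on the resin. The arm lies outside the dimerization region, but its hold on the ATPase could stabilize the entire particle. During a warm hour without it, the unjoined subunit could escape, form wild-type dimers and stimulate the ATPase from solution. Matching traces could thus hide an important arm. Here is what I need to do.

1. I'll complete the set with the opposite deletion and the double deletion, and prepare ATPase alone and unligated mixtures as controls.

2. I'll run early and late Strep fractions on a gel. Homodimers with two Strep tags should elute later, so surplus unjoined subunit there would warn of reassortment. I'll keep only early fractions with balanced subunits.

3. I'll gel-filter cold and measure promptly. Cold seems to help, but clean material can separate again.

4. Most importantly, I'll hold each construct for an hour in calorimetry buffer at 35 °C and run size exclusion with multiangle light scattering at that temperature. I'm looking for free cochaperone dimer and particles around twice the intended mass. Each mutant needs its own measured mass, because wild-type stability doesn't transfer and flexible arms distort elution volumes.

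5. I'll compare nucleotide binding, release and turnover with the controls. A mutant behaving like the unligated wild-type mixture would suggest stimulation in trans, and conflicting assays would also worry me.

6. I'll assign roles using only constructs that remain one species of the right mass. Their retained stimulation is (mutant rate − double-deletion rate)/(wild-type rate − double-deletion rate). Anything unstable gets labeled a mixture, even if it is slow, since disassembly could explain the slowness.

Finding free dimer wouldn't prove that it rescues activity, and I can't predict how much it would contribute. Titrating wild-type dimer into the double deletion will show whether that explanation is credible. If both single mutants stay assembled without trading subunits, I can simply compare them.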